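**Population drift during an experiment**

A cell biologist receiving a mutant line expects it to stay mutant. Yet hamster cultures that should lack the surface sugar heparan sulfate can become dominated within weeks by cells that make it. The origin of these cells is unknown. Their presence makes binding that depends on the sugar appear independent of it.

Yeast libraries hold a similar surprise. A stored deletion strain may withstand overnight drug treatment that kills a newly made knockout, probably because compensating mutations have spread during repeated growth. Plans based on the stored strain overestimate survival.

In both cases, a heritable defect fades from view as the population is propagated.

**Worked case**

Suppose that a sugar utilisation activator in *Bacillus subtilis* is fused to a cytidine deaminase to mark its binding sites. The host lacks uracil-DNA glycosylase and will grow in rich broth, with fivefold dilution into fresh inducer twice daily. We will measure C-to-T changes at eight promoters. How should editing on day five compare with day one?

The edited cells correspond to the sugar-deficient line and the uncompensated knockout. Their mutations may impair growth, and eight further passages give less edited cells nearly nineteen generations in which to gain ground. Day five may therefore show less editing, and true targets may be scored as unbound. Subcloning, which rescues the hamster line, is no help, because a single clone holds only part of the map.

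In *Pseudomonas*, such editing can be greatest at about 24 hours and then diminish across promoters while induction continues, probably because edited lineages fall behind. Whether and when *Bacillus* does so must be established by experiment. Collect pellets at 12, 24 and 36 hours, then daily. Sanger sequence strong and weak known targets, plot each promoter's most edited base against time, and use the pellets at the maximum for genome sequencing.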